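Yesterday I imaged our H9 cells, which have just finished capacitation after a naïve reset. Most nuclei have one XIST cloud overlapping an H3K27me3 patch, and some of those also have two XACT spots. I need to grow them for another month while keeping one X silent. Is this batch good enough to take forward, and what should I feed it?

Most people would distrust the two XACT spots and maintain Wnt inhibition with XAF medium. However, XACT can remain on a newly silenced X, and XAF tends to lose XIST sooner than E8 does.

Keep the batch, freeze some and feed the rest E8. Repeat your staining at three weeks and harvest, judging erosion by the disappearance of both XIST and H3K27me3 domains. Finish promptly, because E8's protection is temporary. The medium advantage is not widely replicated, so check it against a sister well in XAF.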